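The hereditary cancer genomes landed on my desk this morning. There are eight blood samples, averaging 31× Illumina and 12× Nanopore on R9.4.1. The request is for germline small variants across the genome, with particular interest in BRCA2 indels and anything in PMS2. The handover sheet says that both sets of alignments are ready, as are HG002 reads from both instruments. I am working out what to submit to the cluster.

The natural move is to call from both alignments at once, but that assumes the network will disregard poor evidence. Thin Nanopore coverage offers competing indel alleles in homopolymers and short repeats, and these degrade calls that Illumina would get right. Training at our depths is no guarantee. I could end up with two or three times the error, and indels like those in BRCA2 would suffer most.

I will confirm depth per sample and submit Illumina-only jobs, making an exception for anyone below roughly 15×.

PMS2 tempts me because part of it is duplicated, and long reads help in such regions. But that benefit is expected at around 30× Nanopore, and I cannot assume it at 12×. I could request more sequencing, then separately validate using joint calls just there.

Other groups' experience is uneven, so I need my own check. After making sure that the models never trained on HG002, I will downsample it to 31× and 12× and make Illumina, Nanopore and joint callsets. I will score SNPs and indels overall and in repeats and duplications. My choice changes only where (1 − joint F1)/(1 − best single-platform F1) falls below one.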